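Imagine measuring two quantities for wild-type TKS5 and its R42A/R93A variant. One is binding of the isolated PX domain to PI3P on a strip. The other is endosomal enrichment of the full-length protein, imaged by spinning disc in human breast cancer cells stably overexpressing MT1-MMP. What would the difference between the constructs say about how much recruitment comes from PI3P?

Start from what produces the image. Write recruitment as R(L, P), where L is lipid binding and P is association with the MT1-MMP tail, each either present (1) or absent (0).

Wild type gives R(1, 1). The effect of losing lipid binding is R(1, 1) − R(0, 1). The double mutant, however, lacks both activities, so the proposed subtraction gives R(1, 1) − R(0, 0). Because the association is required, this equals the entire signal, however little the lipid matters.

We therefore need to change one input at a time. R42A loses strip binding and keeps association, supplying R(0, 1), which is only slightly below wild type. R93A keeps most strip binding and loses association, approximating R(1, 0), where recruitment is lost.

It follows that all four constructs need three measurements: strips for L, co-immunoprecipitation for P, and segmented endosomal intensity at comparable expression for R. Strips are qualitative, so this yields no exact percentage for PI3P.

Judge the lipid's contribution from R42A, backed by acute PI3P depletion against vehicle, and use R93A to probe the partner.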